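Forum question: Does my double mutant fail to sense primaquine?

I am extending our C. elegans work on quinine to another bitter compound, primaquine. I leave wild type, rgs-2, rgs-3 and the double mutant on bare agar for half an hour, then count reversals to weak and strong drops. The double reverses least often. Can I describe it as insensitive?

Best answer: Not yet. With quinine, these mutants pass from looking defective to looking hypersensitive as time off food lengthens. Singles take about 30 minutes and the double takes 45–60, so an identical wait can give the wrong direction.

Test fresh animals of every genotype, including wild type, at 10, 30, 45 and 60 minutes, using buffer and both doses. Plot each mutant's responding fraction minus wild type's at that time, and continue if it is still rising. Quinine timings may not carry over to primaquine, so let your own curves decide.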